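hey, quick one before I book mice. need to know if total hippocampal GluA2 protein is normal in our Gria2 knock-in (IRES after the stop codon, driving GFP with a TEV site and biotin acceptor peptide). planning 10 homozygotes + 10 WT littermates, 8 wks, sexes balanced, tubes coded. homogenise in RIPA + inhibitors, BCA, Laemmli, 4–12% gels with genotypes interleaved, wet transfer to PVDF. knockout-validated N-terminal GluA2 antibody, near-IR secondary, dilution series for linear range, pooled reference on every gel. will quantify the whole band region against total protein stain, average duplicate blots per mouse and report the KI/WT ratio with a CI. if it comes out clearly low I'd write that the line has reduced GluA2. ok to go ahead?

The signal here comes from antibody bound to the GluA2 N-terminus on a membrane, so I first check whether the knock-in could change detection without changing the amount of protein. A tag fused to the receptor might shift the band or alter transfer. But the IRES sits after the stop codon, so GFP, the TEV site and the acceptor peptide belong to a separately translated protein. GluA2 should have the same sequence and epitope in both genotypes, and quantifying the whole band region accommodates modest differences in glycosylation.

Could something else contribute signal? Related AMPA receptor subunits run at a similar size and could mask a loss, but knockout validation makes that unlikely. The biotin acceptor would matter with streptavidin detection, whereas you are using a secondary antibody. GFP is much smaller, is denatured in this preparation and would not fluoresce in the near infrared anyway.

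I also wonder about recovery, because RIPA can leave some postsynaptic material insoluble and membrane proteins can aggregate on heating. To fake a substantial deficit, though, those losses would have to differ between genotypes. With an identical receptor, a detergent mixture that extracts AMPA receptors reasonably well and matched handling, I have no particular reason to expect that. The dilution series covers saturation, while total protein staining, interleaving and the pooled reference cover loading and transfer.

If the line were normal, I would expect a ratio near one, and I cannot find a convincing route to a clearly low value. The cassette could well lower expression by disturbing the transcript's 3′ untranslated region, but that would be a real reduction, which is exactly what you want to detect. Your claim does not depend on knowing the mechanism or how much receptor reaches the surface.

I am fairly confident that the risk of a misleading result is low, so go ahead as planned. A clearly low ratio, with its interval below one, would support reduced total hippocampal GluA2 in homozygotes at eight weeks.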